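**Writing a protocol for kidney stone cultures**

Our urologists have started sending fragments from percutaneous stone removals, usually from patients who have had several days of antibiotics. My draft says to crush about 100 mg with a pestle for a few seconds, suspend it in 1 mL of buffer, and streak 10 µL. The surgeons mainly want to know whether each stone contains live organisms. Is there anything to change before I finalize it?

**Best answer**

Replace the pestle with a bead beater. Your loop samples 1% of the suspension, so a single colony means 100 CFU/mL. After antibiotics, a stone may yield only a few colonies, and leaving cells inside coarse grit can reduce that to none. Brief beating appears to free more organisms than it kills.

1. Put the weighed fragment in a reinforced tube with metal beads and 1 mL of sterile 30% glycerol in phosphate-buffered saline.
2. Beat once for 15 seconds at about 8,000 rpm. Use spare fragments to find your machine's shortest run that gives a slurry.
3. Plate 10 µL each on blood and MacConkey agar, and incubate for 48–72 hours at 37°C in 5% carbon dioxide.
4. Identify even sparse growth, multiply colonies by 100 for CFU/mL, and check against a processing blank and the patient's urine culture.

Quick grinding may miss around a quarter of positive stones. The evidence is thin, so check by processing equal masses of your own stones both ways. These plates will still miss anaerobes and some fastidious organisms.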